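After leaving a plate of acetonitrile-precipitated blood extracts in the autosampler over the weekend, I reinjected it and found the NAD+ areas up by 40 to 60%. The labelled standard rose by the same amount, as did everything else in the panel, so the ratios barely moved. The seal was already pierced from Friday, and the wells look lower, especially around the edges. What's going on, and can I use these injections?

This is almost certainly evaporation through the pierced seal. Acetonitrile escapes readily, especially from edge wells, and losing about a third of the volume would concentrate everything by the amount you saw. Because the labelled standard was concentrated along with the NAD+, you can probably use these injections, provided you quantify by ratio.

I would check four things before accepting them:

1. Confirm that the calibrators and QCs pass your usual limits, typically within 15% of nominal, or 20% at the lowest calibrator.
2. Compare Friday's and today's concentrations well by well. Agreement within about 15%, with no bias between edge and centre wells, is reassuring.
3. Look at the highest samples for detector saturation, since their signals may now be above the linear range.
4. Check peak shapes and retention times. The remaining extract is more aqueous, which can broaden or split peaks on HILIC.

Take more care with any analyte that lacks its own labelled standard, because its matrix effects may have changed. I would also avoid reporting NADH or NADPH from this run without stability data. Keep in mind that labelled NAD+ degrades alongside the native compound, which protects that ratio but can let breakdown products such as nicotinamide build up.

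If Friday's run passed, keep it as the primary result and record this one as a reinjection. If you need today's data and some wells fail, prepare those again from retained extract or blood. Topping up can rescue a well that is too low to inject or too aqueous for good peaks, but it will not reverse degradation.

Next time, replace the pierced seal as soon as the run ends and keep the autosampler at about 4 °C. For a weekend, store the plate at −80 °C under a fresh solvent-compatible seal, then bring it to autosampler temperature, mix and spin it before injecting. Splitting the extracts between two plates at the start gives you an unpierced backup.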